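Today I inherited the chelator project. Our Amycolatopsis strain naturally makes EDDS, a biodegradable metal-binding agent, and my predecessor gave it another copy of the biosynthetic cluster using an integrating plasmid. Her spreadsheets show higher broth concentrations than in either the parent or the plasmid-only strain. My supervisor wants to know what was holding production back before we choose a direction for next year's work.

Numbers like these arise when an integrase drops a cloned cluster into its attachment site while the original stays put. The cell gains a copy, and that copy gains different surroundings. The spreadsheets record the combined effect. Subtracting the plasmid-only titer accounts for the backbone and the interrupted site, but leaves those two causes entangled.

Before I blame a shortage of copies, then, I need to know what one copy does at the new address. It might equal the two-copy strain, or do no better than the parent. Labs have had mixed results in Streptomyces, and the evidence is slight, so I have to find out in our organism.

First, I will remove the native cluster and make sure EDDS production ends. As far as possible, the deletion should cover everything on the plasmid, so that no gene stays doubled.

Second, I will sequence her construct against our parent, then integrate it into both the deletion strain and the parent.

Third, I will confirm location by junction sequencing and copy number by Southern blotting. An unnoticed extra insertion would spoil my single-copy control.

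Fourth, I will ferment several independent clones of each beside the parent and plasmid-only strain in one batch of medium, keeping every verified clone in the analysis.

Fifth comes the comparison that decides it. With E for plasmid-only titer, R for the relocated copy and D for two copies, the gain is (R − E) + (D − R). The first term belongs to relocation and the second to also having the native copy. If only the second is appreciable, I can argue for dosage. If only the first is, moving the cluster suffices, though precursors could be capping R and D. If both are, both probably matter.

Last, I will track pathway and regulatory transcripts over time, remembering that an increase fits either account.

For now, I will tell my supervisor that the added cluster helps, through copy number, location or both.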